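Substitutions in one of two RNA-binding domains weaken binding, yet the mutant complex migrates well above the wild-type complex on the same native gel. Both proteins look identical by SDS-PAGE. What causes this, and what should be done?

Most likely, the mutant complex contains more protein per RNA or has a more open shape. If the RNA-binding domains also mediate self-association, as in TRBP, disabling one can produce multimers despite weaker binding, possibly because domains left without RNA stick to each other. Extra copies can also load through the intact domain, since each protein now covers less RNA. Alternatively, the detached domain hangs free and slows the complex.

Charge can contribute too, since removing lysines or arginines normally speeds migration toward the anode, while removing acidic residues slows it. The other possibility is that the substitutions partly unfold the domain and promote aggregation. SDS-PAGE would hide all of these differences.

First, titrate both proteins in twofold steps on one gel, comparing lanes at equal protein concentration and at equal fraction bound. A ladder or a band that climbs with concentration suggests extra copies, whereas one band at a fixed position suggests altered shape, charge or a stable oligomer, although cooperative loading can look the same.

Then run SEC-MALS with and without RNA, at three or more protein concentrations spanning the binding transition. A mass that keeps rising suggests multimerization. An oversized free protein indicates self-association, an oversized complex alone indicates extra loading or RNA-dependent multimers, and equal masses leave shape or charge. If the mutant is misfolded by circular dichroism, try single or milder substitutions.

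Anisotropy will give you an affinity independent of gel mobility, but multimers can bias it too, through avidity or by sequestering protein. Treat the Kd change as the domain's contribution only if the stoichiometries match. Otherwise, report apparent Kd values alongside sizes. A construct lacking the affected domain is a useful control if verified to be monomeric.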